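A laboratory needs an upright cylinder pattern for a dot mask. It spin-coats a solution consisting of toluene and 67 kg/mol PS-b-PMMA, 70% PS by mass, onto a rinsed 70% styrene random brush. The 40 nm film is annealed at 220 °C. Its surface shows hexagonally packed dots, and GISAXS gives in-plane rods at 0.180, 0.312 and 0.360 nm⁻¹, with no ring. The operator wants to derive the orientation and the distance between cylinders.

Most people would first apply the rule that a brush with about 70% styrene stands PMMA cylinders upright, and here they would be right. That rule can reverse in films heavily loaded with homopolymer of about 1 kg/mol, probably because short chains seek the substrate and favor a continuous PS layer there. This solution contained only copolymer and solvent, so the ordinary derivation applies.

1. Begin with composition. Total PS is (1 − h)f + hs, with h the homopolymer mass fraction and f and s the PS fractions of copolymer and homopolymer. Setting h = 0 leaves 0.70, consistent with PMMA cylinders in PS.

2. Consider the boundaries. The brush is approximately neutral for this copolymer, and PS and PMMA have similar surface energies at the annealing temperature. A film about one period thick can therefore support standing cylinders.

3. Derive the scattering. A hexagonal lattice with neighbor distance a has row spacing d = (√3/2)a, so q* = 2π/d = 4π/(√3a). Reflections occur at q*√(m² + mn + n²) for integers m and n. When cylinders stand, this lattice lies in the film plane, giving in-plane ratios of 1, √3 and 2. The small thickness stretches the peaks into vertical rods.

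4. Derive the alternative. For lying cylinders stacked in rows parallel to the substrate, first-order reflections sit 30° above the plane. Their in-plane component is q* cos 30° = (√3/2)q*, and exposed cylinders would look like stripes.

5. Compare with the data. The ratios 0.312/0.180 = 1.73 and 0.360/0.180 = 2 match standing cylinders, as do the dots. The missing ring argues against randomly oriented material.

6. Calculate the dimensions. Taking q* = 0.180 nm⁻¹ gives d = 34.9 nm and a = 40.3 nm.

The operator can report vertical cylinders about 40 nm apart, with a routine cross section to confirm that they reach the brush before pattern transfer.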